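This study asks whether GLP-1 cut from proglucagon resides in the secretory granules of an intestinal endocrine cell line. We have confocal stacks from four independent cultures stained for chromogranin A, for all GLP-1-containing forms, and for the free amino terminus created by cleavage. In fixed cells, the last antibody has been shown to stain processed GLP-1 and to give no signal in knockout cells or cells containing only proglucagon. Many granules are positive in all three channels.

A hasty localization can mistake hidden precursor for cleaved product. That risk arises when cleavage is inferred from total staining without precursor staining, because folding or a binding partner may conceal the precursor epitope. Such a design needs control cells lacking the cleaved form, and the form stays unassigned if they show the same mismatch.

Here, a validated antibody detects the cleaved end itself. Our assignment rests on a positive signal, so we will proceed with ordinary colocalization and add no further control line.

We will outline each cell's cytoplasm, exclude the nucleus and subtract background consistently. We will then calculate Pearson's correlation between the cleaved-end and chromogranin A channels in three dimensions. We will also count the fraction of granules positive for the cleaved end, using one threshold throughout.

Cells will be averaged within each culture, and we will report the mean and spread of the four culture values. Positive granules will be described as containing processed GLP-1, with the total stain showing the overall distribution.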